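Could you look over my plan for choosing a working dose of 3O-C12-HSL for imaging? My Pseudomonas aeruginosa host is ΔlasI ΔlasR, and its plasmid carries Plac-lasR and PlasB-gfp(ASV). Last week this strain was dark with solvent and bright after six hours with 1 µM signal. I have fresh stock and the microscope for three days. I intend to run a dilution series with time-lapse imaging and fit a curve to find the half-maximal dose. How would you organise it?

Most people would take the strain in hand and run the dilution series, and that is right here.

The host becomes a problem when Plac-lasR supplies no detectable receptor activity, as can happen in P. aeruginosa. A double mutant then stays dark at any dose, which is why ΔlasI with chromosomal lasR is the default until complementation is demonstrated. Results differ among labs, so each host and plasmid pairing needs checking with solvent and signal. Your double mutant lit up specifically with signal, so it has passed that check. Keep it and proceed as follows.

1. Grow uninduced cells to exponential phase in your imaging medium. Use fresh cells for every dose, since GFP(ASV) can have a half-life of about six hours in this species and is then slow to clear.

2. On the first day, run roughly threefold steps from 1 nM to at least 10 µM, plus a solvent control. Keep the solvent concentration equal throughout. Brightness at 1 µM does not by itself establish saturation.

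3. Image for at least six hours, and choose an endpoint that suits both weak and strong doses. Weak doses generally become visible later.

4. Record background-subtracted intensity, fraction ON and growth rate at each dose. The fraction levels off before intensity does, and growth affects how quickly GFP is diluted.

5. Confirm that the highest doses give the same intensity, extending the range if they do not. On the second day, place closely spaced doses around the observed midpoint.

6. Repeat with an independent culture on the third day. Fit F(c) = F0 + (Fmax − F0)·c^n/(K^n + c^n), where c is concentration, n describes steepness and K is the half-maximal dose.

Report K with the medium, temperature and imaging time, because it applies to your setup. Nothing you have described calls for rebuilding the strain.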